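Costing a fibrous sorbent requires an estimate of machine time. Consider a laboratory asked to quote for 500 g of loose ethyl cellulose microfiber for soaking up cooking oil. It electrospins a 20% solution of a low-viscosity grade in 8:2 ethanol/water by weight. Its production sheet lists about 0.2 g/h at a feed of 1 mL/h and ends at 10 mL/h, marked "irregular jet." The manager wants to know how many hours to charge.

Conventional costing uses the slow rate, giving 2,500 hours, but wrongly assumes that instability persists at every higher feed. At 100–150 mL/h, the cone can withdraw inside the needle and jet steadily, forming porous, bead-free microfibers of improved uniformity. Before quoting, screen 30, 60, 100, and 150 mL/h in a fume hood with a grounded collector, continuing past intermittent spinning. Confirm fiber quality microscopically, because the window may vary between instruments. Multiply the vacuum-dried mass of a ten-minute collection by six, and divide 500 g by that hourly output. Expect roughly 20 hours at the top rate.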